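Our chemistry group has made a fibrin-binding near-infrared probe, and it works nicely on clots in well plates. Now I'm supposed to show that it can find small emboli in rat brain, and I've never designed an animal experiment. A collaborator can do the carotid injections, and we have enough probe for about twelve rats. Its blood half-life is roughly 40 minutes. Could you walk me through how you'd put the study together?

I'd build the study around one question: does the probe light up emboli whose locations you know independently? Make fibrin fragments, roughly 50 to 100 µm, tagged with a visible fluorophore well separated from your dye. Check in plates that they still bind probe and give no near-infrared signal alone. Make brain sections your main readout, because small emboli are hard to resolve through a rat's skull.

Use three rats as a pilot to settle dose and timing. Have your collaborator inject a few hundred to a thousand fragments into one internal carotid, then give probe intravenously about 15 minutes later. Without prior dosing data, around 0.1 µmol/kg is a reasonable starting guess if your supply allows. Perfuse one rat each at one, two and three hours after the probe, when roughly 35%, 12% and 4% remains in blood. Stay within these first hours, since rats can clear fibrin emboli under about 40 µm within a day, leaving the probe nothing to find. Yours may last longer, but check that enough remain at the time you choose. Including a small, known number of microspheres in another color helps distinguish a failed injection from dissolved clots.

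At the best time point, use five rats with emboli and probe, three with emboli and a nonbinding version of the probe, and one sham with probe. The nonbinding control matters most, because dye can pool behind blockages or leak from injured vessels. Add an embolized rat without probe for autofluorescence, which costs you no material. Randomize the assignments.

Perfuse with saline and then 4% paraformaldehyde, scan the intact brain, and cut 50 µm sections. Confirm beforehand that your dye survives fixation and your microscope can detect it. Mark emboli in the reference channel, then score the probe blind with fixed settings. Report the fraction detected by size, false positive spots and contrast against the opposite hemisphere, treating each rat as one replicate.

Start the animal approval now, and involve your vet in anesthesia, analgesia and humane endpoints. If you need to claim detection in living animals, add cranial window imaging once the sections look convincing.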